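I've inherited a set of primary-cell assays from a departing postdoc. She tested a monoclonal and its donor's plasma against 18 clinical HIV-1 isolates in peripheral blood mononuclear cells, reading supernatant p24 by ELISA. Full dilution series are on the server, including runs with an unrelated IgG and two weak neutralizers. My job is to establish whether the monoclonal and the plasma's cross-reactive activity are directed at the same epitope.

These numbers come from virus that gets past the antibody and goes on to make p24. If part of an isolate escapes even saturating antibody, p24 falls only so far. I could then have real inhibition with no IC50, and ranking by IC50 would make me discard a possible match.

So I'll convert p24 to percent inhibition and fit T/[1 + (m/c)^h] against concentration c, leaving maximum T, midpoint m and slope h free. Nearly complete curves would let me keep IC50. Several maxima around 50% or less would send every isolate to absolute IC20, which is m × [20/(T − 20)]^(1/h). I'll require T above 20 and a reproducible, dose-related crossing at concentrations she actually used.

Primary cultures are noisy, and 20% is hardly an established cutoff. The unrelated IgG must never reach it, and the weak neutralizers mustn't become broad. If their scatter crosses it, I'll raise it before opening the plasma file.

Then I'll compare positives and run Spearman against ID50, with resistant isolates tied as weakest. Shared positives and a strong negative relationship would justify confirmation with epitope mutants, though a clone stuck below 50% couldn't deliver those titers alone.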